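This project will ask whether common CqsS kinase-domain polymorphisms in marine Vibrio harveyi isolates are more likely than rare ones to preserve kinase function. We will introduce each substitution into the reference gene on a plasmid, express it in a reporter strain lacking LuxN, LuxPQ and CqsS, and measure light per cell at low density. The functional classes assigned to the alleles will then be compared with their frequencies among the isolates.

Every allele that represses light normally will undergo a direct autophosphorylation assay before being classed as preserving function. In this background, plasmid-borne H324A and S374A repress fully although their purified proteins label far less than wild type, a difference seen repeatedly on gels but not quantified as rates. Classification by light alone could pool such alleles with intact ones and hide a relationship with frequency.

1. We will purify each repressing variant, incubate it with [γ-32P]ATP, and compare its band with equally loaded reference protein and inactive N320A in independent preparations.

2. Before scoring the collection in cells, we will test whether the reporter distinguishes H324A from the reference, with N320A as the bright control. If it does not, we will compare all three at native and reduced expression. Lower expression has yet to be shown to reveal the defect, so we will adopt it only if H324A separates.

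3. If no condition separates them, we will assay the normal-looking alleles at both low and millimolar ATP. Recovery at millimolar ATP will point to assay conditions. A persistent defect will leave two possibilities: the remaining activity is enough for full repression, which we consider likelier, or the native membrane rescues the protein.

4. We will confirm expression of every bright allele, because an absent receptor also fails to repress.

5. We will assign four classes: normal in both assays, repressing but impaired in vitro, expressed but not repressing, and not detectably expressed. Repressing alleles that cannot be purified will remain unclassified.

The purified-protein assay does not give activity in cells, and these plasmid results may not carry over to isolates with a chromosomal gene and the other receptors, so we will make no fitness claims from them. In the frequency comparison, only alleles normal in both assays will count as preserving kinase function, and those impaired in vitro will be analyzed separately.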